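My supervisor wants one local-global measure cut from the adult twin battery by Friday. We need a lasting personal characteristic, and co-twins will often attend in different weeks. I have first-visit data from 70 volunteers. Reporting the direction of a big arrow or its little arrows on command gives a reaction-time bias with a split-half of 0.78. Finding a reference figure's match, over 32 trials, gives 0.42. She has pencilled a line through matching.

I think we would be cutting the wrong one. Retest is roughly reliability times stability across days, and commanding a level gives poor stability. I expect the arrows to retest around 0.3-0.4. Undirected matching could approach 0.7, although it too is a reaction-time difference. Its split-half corrects by 2h/(1+h) to 0.59, but with eight trials per median and 70 people, that is too loose to be a limit.

Support for matching is still slight, so I will recommend it provisionally, request repeat visits, and bootstrap volunteers to compare both retest correlations.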